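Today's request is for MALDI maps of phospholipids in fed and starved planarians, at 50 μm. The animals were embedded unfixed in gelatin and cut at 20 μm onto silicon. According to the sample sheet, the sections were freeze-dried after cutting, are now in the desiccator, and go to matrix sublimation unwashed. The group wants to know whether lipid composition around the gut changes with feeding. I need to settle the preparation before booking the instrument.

Do these need supercritical CO₂ drying? That earns its place when fragile sections have been rinsed and the liquid would otherwise evaporate from their pores, pulling the tissue apart. These are already dry and will get no wash, so there is no rinse liquid to remove. Soaking them in isopropanol and liquid CO₂ could also extract the very lipids I am measuring.

I'll take them from the desiccator, record the usual optical scan, sublime the matrix and image the fed and starved sections in the same session.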